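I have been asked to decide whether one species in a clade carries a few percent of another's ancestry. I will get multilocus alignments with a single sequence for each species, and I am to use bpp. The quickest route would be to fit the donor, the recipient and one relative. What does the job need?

I need to know whether my answer depends on my setup. A weak event in Drosophila coding data gains or loses decisive support according to the species included and the other gene flow modelled. I cannot assume my clade behaves better, and a triplet would never show me.

So I will fit three species, about five, and the lot, trying the larger sets with and without other major events. That can expose a conflict, though it cannot referee one. I will claim introgression only if support survives throughout, and write “unresolved” if verdicts clash.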